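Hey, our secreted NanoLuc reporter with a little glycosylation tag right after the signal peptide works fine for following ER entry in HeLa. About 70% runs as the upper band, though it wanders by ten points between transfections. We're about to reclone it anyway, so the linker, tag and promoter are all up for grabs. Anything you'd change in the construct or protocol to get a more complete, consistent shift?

I'd move the glycosylation site further from the signal peptide, since sites close to the cleavage point are often skipped.

- Use a flexible linker to put the asparagine about 20 residues downstream, preserving the cleavage junction.
- Choose a threonine sequon, which is used more efficiently than serine, and avoid neighbouring prolines or acidic residues. An acidic run between the cleavage point and a nearby sequon can block glycosylation despite normal ER entry. This varies between sequences, so if yours has one, test a neutral version.
- Add a second site about ten residues further on, and count either shifted band as ER entry.
- If you're using CMV, switch to PGK or reduce the DNA to avoid overload. Harvest at a fixed time, around 24 hours, or make a stable pool for the best consistency.

Before recloning, run medium beside lysate, with and without PNGase F. Unglycosylated reporter in medium from healthy cells supports site skipping. If it's only in the lysate, prioritise lower expression and a better signal peptide.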